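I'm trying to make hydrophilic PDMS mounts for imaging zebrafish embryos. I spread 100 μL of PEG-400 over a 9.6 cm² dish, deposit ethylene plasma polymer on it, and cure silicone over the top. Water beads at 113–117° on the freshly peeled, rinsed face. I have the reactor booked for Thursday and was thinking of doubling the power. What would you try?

Keep the power and use less PEG. Yours is about 100 μm deep. Past roughly 50 μm the skin fails, probably because its wrinkles cannot stand on the dish bottom, leaving you bare PDMS. You need 20–30 μm.

Activate the empty dish in Ar/O2 plasma, weigh it and flood it with 1 g of PEG. Let it drain under vacuum, mouth downward at about 35°, starting with an hour. Reweigh and adjust the time until 21–33 mg remains. Then deposit your coating, and cast once you see a continuous matte skin.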